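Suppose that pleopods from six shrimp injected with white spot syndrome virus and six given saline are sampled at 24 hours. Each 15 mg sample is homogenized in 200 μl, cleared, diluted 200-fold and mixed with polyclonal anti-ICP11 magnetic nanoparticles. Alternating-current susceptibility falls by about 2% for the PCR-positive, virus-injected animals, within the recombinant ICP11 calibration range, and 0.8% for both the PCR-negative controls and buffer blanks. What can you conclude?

In this assay, antigen binding enlarges or clusters the nanoparticles, so fewer can follow the alternating field and susceptibility falls. The 0.8% fall in buffer is the background, and its match to the saline controls shows that healthy pleopod extract adds nothing detectable. The infection-associated signal is thus about 1.2 percentage points.

A false reading that escaped these controls would need something present only in infected tissue, such as an induced host protein that cross-reacts with the polyclonal antibody or promotes aggregation. However, 15 mg in 200 μl, diluted 200-fold, leaves only about 0.4 mg of tissue per ml, or roughly tens of micrograms of soluble protein per ml. Viscosity and salt differences should be negligible, and a cross-reactant would need to be both strongly induced and well bound. ICP11, one of the virus's most abundantly expressed proteins and expected by 24 hours, is a much likelier explanation. Particles coated with irrelevant antibody could check for nonspecific aggregation.

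Residual inoculum is also an unlikely source. ICP11 is nonstructural, and any carried in a crude inoculum would be diluted through the animal and again during preparation.

The assay therefore detects ICP11 in infected pleopods at 24 hours and distinguishes these animals from uninfected ones, in agreement with PCR. Concentrations can be estimated as recombinant ICP11 equivalents from the calibration curve, corrected for dilution. The controls have no detectable ICP11. Sensitivity in earlier, lighter or naturally acquired infections remains to be established.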